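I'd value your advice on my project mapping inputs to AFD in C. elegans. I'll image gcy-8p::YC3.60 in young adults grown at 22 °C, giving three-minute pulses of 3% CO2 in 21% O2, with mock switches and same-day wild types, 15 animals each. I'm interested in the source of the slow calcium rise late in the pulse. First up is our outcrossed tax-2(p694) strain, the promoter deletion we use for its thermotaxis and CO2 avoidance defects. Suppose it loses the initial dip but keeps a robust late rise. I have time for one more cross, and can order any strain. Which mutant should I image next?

The choice depends on what a surviving rise would actually exclude. CO2 enters cells and acidifies them, so I first wondered about the indicator itself. Acid tends to quench the yellow acceptor and lower the ratio, however, which is the wrong direction for your late signal. Your mock switches cover flow and temperature disturbances, which matter in such a sensitive thermosensor, and oxygen is held constant. I would treat the rise as calcium.

It is tempting to conclude next that the rise is independent of cGMP-gated channels and go straight to unc-13 or unc-31. But p694 removes tax-2 expression from only a subset of neurons, including AFD, BAG and ASE. The channel remains functional in others, such as AWC, ASJ and ASK, and the gas reaches all of them. Any that respond could drive AFD slowly, directly or through intermediates. Defective avoidance behavior does not show that those cells are silent. Residual channel activity in AFD is also possible, particularly since TAX-4 can form channels without TAX-2.

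Would a release mutant still be the better use of the cross? Each tests just one route, leaving the other vesicle class and gap junctions available, so an unchanged response would tell you little. Alone, it would also restore AFD's own sensory response on top of the component you want. Keeping p694 in the background means a harder construction, especially with unc-13 closely linked on chromosome I.

I would cross your reporter into tax-4(p678), which removes the essential channel subunit throughout the animal, and image it beside p694 and wild type. Loss of the rise would point toward the spared sensory neurons, although residual activity within AFD would remain an alternative. Persistence would direct you toward channel-independent sensing, in AFD or upstream. I am fairly sure this is the most informative single cross. One risk is that gcy-8 expression falls in channel mutants, so confirm that the reporter is bright enough before interpreting a flat trace.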